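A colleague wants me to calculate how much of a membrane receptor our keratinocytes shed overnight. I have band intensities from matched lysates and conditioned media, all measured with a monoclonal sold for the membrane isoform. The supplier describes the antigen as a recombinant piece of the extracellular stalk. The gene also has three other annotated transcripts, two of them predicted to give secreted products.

Before calling the medium signal shedding, I must establish whether a directly secreted isoform also binds. The product name cannot tell me, because splice forms can share part of a stalk before diverging. I will obtain the immunogen's exact boundaries, translate every transcript, collapse duplicates and compare each protein across that whole span. A complete match predicts binding, while partial overlap calls for blotting that isoform alone, with a tag to verify expression. If a secreted product reacts and comigrates with the cleaved receptor, I can report only total soluble receptor.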